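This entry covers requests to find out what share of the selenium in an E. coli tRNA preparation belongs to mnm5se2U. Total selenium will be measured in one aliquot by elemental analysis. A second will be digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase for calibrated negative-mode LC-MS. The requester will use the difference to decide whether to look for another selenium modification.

1. Monitor m/z 350.026, 504.0 and 656.051, the selenium-80 ions of free mnm5se2U, its +154 Da product and its dinucleotide. Digestion leaves a few percent as dinucleotide and an unknown share as the +154 product, and ordinary calibration misses both.
2. Search one full-scan chromatogram from end to end, starting with ±0.2 around 504.0. Require the selenium isotope pattern, modified-base fragments and absence from an enzyme-only blank, because mass alone can mislead.
3. Divide moles of free mnm5se2U by moles of total selenium for the same quantity of tRNA. Label this a minimum share and apply no fixed correction, since even a small dinucleotide peak leaves the +154 share open.
4. If the extra forms matter, try summing each area divided by its own response factor. Assuming equal responses gives only a semiquantitative total. Test its constancy across enzyme doses and times, and measure recovery with a modified oligonucleotide, because spiked nucleoside bypasses cleavage.
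5. Do not attribute the remaining selenium to another modification until both extra forms prove negligible or are accounted for, since it could be uncounted mnm5se2U.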